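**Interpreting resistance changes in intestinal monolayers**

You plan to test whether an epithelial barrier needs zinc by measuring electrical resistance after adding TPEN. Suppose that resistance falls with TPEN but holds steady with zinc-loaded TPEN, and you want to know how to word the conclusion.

**Problem:** That pattern leaves the metal unidentified. TPEN lowers copper in copper-loaded fibroblasts. In aerated, zinc-free buffer, it takes Cu(I) from a strong synthetic ligand through oxygen-driven trapping as Cu(II), and zinc loading stops this too.

**Action:** First try the cell-permeant Cu(I) chelator PSP-2 and its copper-loaded form beside TPEN and vehicle. Check viability in all wells, and verify copper depletion before accepting a negative.

**Decision:** Pursue copper if free PSP-2 lowers resistance while loaded PSP-2 is inactive and nontoxic. Until the metal is identified, call the barrier probably metal-dependent.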